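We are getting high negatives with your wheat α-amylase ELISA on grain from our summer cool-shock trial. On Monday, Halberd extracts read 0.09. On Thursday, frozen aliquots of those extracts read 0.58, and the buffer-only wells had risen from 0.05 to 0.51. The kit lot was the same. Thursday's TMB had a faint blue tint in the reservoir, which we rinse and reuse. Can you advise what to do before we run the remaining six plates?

The likeliest cause is HRP conjugate carried over in the reused reservoir. TMB should be colourless, so yours was reacting before it reached the plate. Your extracts look fine, as Halberd was only 0.04 above the blank on Monday and 0.07 on Thursday.

Before running the six plates:

1. Discard the reservoir and any poured TMB. Use a new disposable reservoir and fresh tips for each reagent, since traces of HRP survive rinsing.
2. Pour a little stock TMB into a clean tube and leave it in the dark for your usual development time. If it is blue or turns blue, replace the bottle.
3. Run one strip with buffer blanks, Halberd and a positive control. If blanks return to about 0.05, Halberd is near 0.09 and the positive is normal, carry on.
4. If blanks stay high with colourless TMB, make fresh buffers, check the conjugate dilution and washer, and add two washes with 30-second soaks after the conjugate step. If that fails, send us the lot number and raw readings before using more plates.

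Repeat Thursday's samples from frozen aliquots, because subtracting that much background is unreliable near your cut-off. For each plate, pour only the TMB you need just before use, keep it out of the light and never return any to the bottle.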